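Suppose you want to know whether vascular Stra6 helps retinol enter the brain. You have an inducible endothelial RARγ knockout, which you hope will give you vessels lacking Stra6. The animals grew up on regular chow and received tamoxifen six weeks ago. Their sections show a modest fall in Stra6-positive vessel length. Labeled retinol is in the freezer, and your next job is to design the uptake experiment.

Before you thaw that tracer, ask when these vessels were told to make Stra6. They had dietary vitamin A and a working receptor for weeks. Removing the receptor does not promptly erase that history. If uptake comes out normal, you may dismiss Stra6 using animals that still have it. Would another month help? You cannot count on it.

So we arrange for the receptor to be gone before the vitamin arrives. On embryonic day 14, the mothers go onto food with no vitamin A. They stay on it while nursing, and the pups continue after weaning at three weeks, with regular health and weight checks. Why so early? The liver stores vitamin A, and those stores could defeat a later start.

At four weeks, knockouts and Cre-negative siblings get 2 mg of intraperitoneal tamoxifen daily for three days. At five weeks, both move to matched food containing 14,000 IU/kg. That brings Stra6 back in controls, giving you the contrast you need. Leave some of each genotype depleted, and keep other controls supplemented all along.

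At six weeks, perfuse six or seven refed mice per genotype, plus those reference groups, keeping the brainstem. In the rostral medial accumbens shell and posterior ventral cochlear nucleus, measure the share of CD31-positive length carrying Stra6. Separate strong from weak staining, since the strong class is the more telling. Meninges and choroid plexus should stain on any diet.

Now check that deletion worked, depleted vessels are dim, and refed controls have recovered. Adjust the feeding periods if needed. Take refed minus depleted for each genotype. One minus the knockout-to-control ratio of those gains is your dependence.

Expect nearly complete dependence, but trust your own sections, because the evidence is limited and concerns induction. Then run the tracer on this schedule, remembering that RARγ has other targets that could also affect uptake.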